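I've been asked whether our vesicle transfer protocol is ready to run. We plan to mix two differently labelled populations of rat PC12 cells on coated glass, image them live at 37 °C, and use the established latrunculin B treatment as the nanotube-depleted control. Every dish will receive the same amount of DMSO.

Solvent effects would be the first complaint, but matching the DMSO answers it.

What makes me pause is that we take damage to actin as a stand-in for loss of tubes. That goes wrong where tubes can stand despite the drug, perhaps on another scaffold. In Dictyostelium, 10 µM latrunculin B actually multiplies them about 25-fold, possibly helped by microtubules, so a tube-free control there calls for 50 µM cytochalasin D.

Our cells are PC12, though, and I don't have to borrow an assumption from another organism. Their thin, actin-based tubes are a classic example of nanotubes that latrunculin B suppresses. I'll approve the protocol as written, keep latrunculin present at the established dose, and compare transfer with the vehicle dishes.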